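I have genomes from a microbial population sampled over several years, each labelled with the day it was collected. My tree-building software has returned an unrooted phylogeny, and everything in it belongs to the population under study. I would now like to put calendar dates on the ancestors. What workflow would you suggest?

Nothing in your data identifies the root beforehand, and that should decide your software. Regression rooting, used by TreeTime and by rtt before node.dating, overlooks shared ancestry. Even with clocklike evolution, it can misplace the root and spoil diagnostics perhaps a quarter or a third of the time. Evidence for that figure is limited to simple simulations, so test your own result.

Let BactDating, treedater or LSD find root and dates together. With branches measured in substitutions, use `bactdate(tree, dates, model="poisson", updateRoot=TRUE)`. Keep regression for exploration, however good its R².

Next, use DiagnoDating to compare simulated and observed branch lengths by mean, variance, maximum and internal share, with false discovery rate correction. Also examine residuals across posterior trees. For each branch carrying l substitutions, sample u uniformly from F(l−1) to F(l), F being the Poisson cumulative distribution with mean rate × duration. Report the median Anderson-Darling p-value for qnorm(u) against N(0,1).

Should either fail, look into extreme branches, variable rates, recombination, population structure and weak signal. A pass cannot guarantee correct dates.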